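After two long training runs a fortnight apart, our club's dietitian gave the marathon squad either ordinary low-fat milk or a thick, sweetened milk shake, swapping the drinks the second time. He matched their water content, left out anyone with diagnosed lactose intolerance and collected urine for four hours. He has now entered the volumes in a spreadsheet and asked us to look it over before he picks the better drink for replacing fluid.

Most people would subtract urine from intake and choose the higher figure. That can flatter the shake, because even screened runners may malabsorb its sugars after a long run and lose the apparent saving as diarrhoea.

His present figures are upper bounds, and he should ask the runners about bowel movements after each drink. To settle the choice, he should repeat the sessions and weigh all stools. For each runner, he should subtract urine, stool water (75–90% of stool mass), and sweat and breathing losses from water drunk. A drink wins only if it leads across that range.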